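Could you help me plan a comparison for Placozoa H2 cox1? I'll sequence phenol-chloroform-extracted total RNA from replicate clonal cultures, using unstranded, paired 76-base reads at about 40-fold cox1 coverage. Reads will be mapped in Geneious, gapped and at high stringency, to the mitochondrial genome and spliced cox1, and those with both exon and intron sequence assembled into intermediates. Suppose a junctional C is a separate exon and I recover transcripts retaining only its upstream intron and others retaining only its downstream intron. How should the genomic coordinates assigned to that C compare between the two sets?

If this comparison misled you despite agreement between cultures, I would look first at the alignment, because every replicate shares the same reference and mapper. A lone C can be placed almost anywhere, and reads from mature cox1 cannot locate it. Your intermediates are much better anchored, though. With the upstream intron retained, a read runs through that intron's end and the C, then jumps to the downstream exon. With the downstream intron retained, it jumps from the upstream exon to the C and continues into that intron. Reads of 76 bases can carry 20 or more matching bases on each side, making chance placement very unlikely. Contaminating DNA lacks these spliced joins, and random library chimeras would hardly reproduce both across cultures.

The assembler could also join reads from different molecules, particularly since intermediates may supply only a small part of your 40-fold coverage. This matters only if no individual read spans the diagnostic join, so check for several that do, with different start positions. Where bases repeat at the splice boundaries, the mapper may slide a gap slightly, but that gives equivalent alignments which you can reconcile by inspection.

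Both sets should assign the C to the same genomic coordinate, immediately after the upstream intron's last base and immediately before the downstream intron's first. The two sets locate it independently from opposite sides, so their agreement would be good evidence for a one-base exon. Different positions that cannot be reconciled would count against that model.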